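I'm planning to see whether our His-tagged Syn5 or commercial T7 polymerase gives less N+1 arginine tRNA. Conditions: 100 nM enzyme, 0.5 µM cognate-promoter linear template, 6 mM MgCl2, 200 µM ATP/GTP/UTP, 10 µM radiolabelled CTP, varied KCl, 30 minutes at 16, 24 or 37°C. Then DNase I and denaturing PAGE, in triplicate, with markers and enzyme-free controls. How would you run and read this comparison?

Both templates need to encode the same tRNA with identical run-off ends, and the gel needs single-nucleotide resolution. Could the His tag affect N+1 addition? A small terminal tag on an active enzyme is unlikely to, and you're choosing between these actual preparations, so any tag effect belongs in the result anyway.

I'd run matched conditions side by side on a long urea gel, locate N with the markers, and quantify unsaturated phosphorimager bands after subtracting background. Calculate (N+1)/[N + (N+1)] per lane so that yield differences cancel, then compare triplicates at each KCl concentration and temperature. Choose the enzyme and condition giving a consistently lower N+1 fraction with enough correct-length tRNA.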